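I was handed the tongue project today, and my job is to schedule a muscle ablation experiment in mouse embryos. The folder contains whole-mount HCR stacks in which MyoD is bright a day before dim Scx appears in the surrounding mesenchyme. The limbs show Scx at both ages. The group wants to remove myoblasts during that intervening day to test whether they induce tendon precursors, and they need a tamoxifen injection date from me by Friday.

Most people would first add more probe and, with the limbs glowing and the tongue still dark, trust the gap. I can't, because neither observation validates a facial negative. Fixed whole mounts can miss weak early Scx, so I might ablate after it has started and mistake maintenance for induction. I'll freeze unfixed heads, cut serial sections, fix them on slides, and run HCR for both genes with no-probe controls, stepping younger until the region is negative. Those onsets will set the injection date. If they coincide, I have no demonstrated window.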